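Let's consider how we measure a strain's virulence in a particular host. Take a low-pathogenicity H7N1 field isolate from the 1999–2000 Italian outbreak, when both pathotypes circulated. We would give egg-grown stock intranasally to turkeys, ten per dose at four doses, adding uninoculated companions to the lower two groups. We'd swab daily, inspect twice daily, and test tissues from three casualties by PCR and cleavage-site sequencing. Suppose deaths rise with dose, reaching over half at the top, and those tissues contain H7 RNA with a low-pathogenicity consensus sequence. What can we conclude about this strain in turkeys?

The low-pathogenicity label rests on the haemagglutinin cleavage site and intravenous testing in chickens, so it need not predict mild disease in turkeys. Consensus sequencing reports the dominant virus in a tissue. Since both pathotypes circulated, we might wonder whether a highly pathogenic minority in our stock caused the deaths. However, a variant killing the birds would have multiplied systemically and should dominate their tissues, where we instead find the low-pathogenicity sequence. Trace amounts could escape detection, but would be a poor explanation for these deaths. We therefore conclude that this strain causes dose-dependent mortality in turkeys under our conditions, killing over half at the top dose despite its low-pathogenicity cleavage site.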